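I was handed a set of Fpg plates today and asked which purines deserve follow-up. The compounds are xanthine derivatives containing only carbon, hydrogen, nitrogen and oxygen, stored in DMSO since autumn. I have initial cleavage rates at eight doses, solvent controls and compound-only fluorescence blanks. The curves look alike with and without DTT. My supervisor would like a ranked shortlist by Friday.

Most people would fit IC50 values and rank them, and that is right here. I would hesitate over thiones such as 2-thioxanthine, which can form disulfides in DMSO and oxidise Fpg's zinc finger despite equimolar DTT. These compounds have no sulfur, so they cannot form disulfides, and I need no extra experiments on that account.

I will subtract the blanks, normalise to solvent and fit four-parameter logistic curves. Then I will shortlist the most potent compounds with well-defined fits, giving confidence intervals and making no claim about mechanism.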